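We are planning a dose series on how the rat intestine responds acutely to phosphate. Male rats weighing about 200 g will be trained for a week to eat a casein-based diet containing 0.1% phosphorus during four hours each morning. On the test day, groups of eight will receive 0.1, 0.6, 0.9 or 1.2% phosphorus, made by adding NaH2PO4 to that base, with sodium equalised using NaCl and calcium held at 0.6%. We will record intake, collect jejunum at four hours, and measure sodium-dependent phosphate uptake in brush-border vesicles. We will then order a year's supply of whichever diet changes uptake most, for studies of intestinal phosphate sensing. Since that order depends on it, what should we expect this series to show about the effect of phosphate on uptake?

What state will the intestine start in? After a week on 0.1% phosphorus, I expect jejunal NaPi-IIb and uptake to be elevated. A phosphate meal should eventually lower them, but four hours may be too short. The duodenum need not behave like the jejunum, so my prediction applies only to the segment sampled.

Could the rats simply eat different amounts? Yes, but meal training limits that, and recorded intake will expose it. Could leftover phosphate dilute the tracer, or passive absorption obscure the result? Washing the vesicles and measuring the sodium-dependent component should largely dispose of both.

Is calcium really constant? It is in the food, although added phosphate could reduce its availability in the lumen. I would count that as part of the response to dietary phosphate, while remembering that it could mimic direct sensing.

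What else changes with dose? The top diet adds 11 g of phosphorus per kilogram, and 11/31 ≈ 0.35 mol of NaH2PO4. Matching its sodium puts 0.35 × 58.4 ≈ 20 g of extra NaCl into each kilogram of the control. Chloride therefore falls as phosphate rises. Dihydrogen phosphate also brings titratable acid, releasing protons as it is neutralised or precipitates with calcium.

Does anything in the design remove that difference? No. Pancreatic bicarbonate may restore luminal pH, but the rat still bears the acid load. Assaying vesicles in a common buffer removes immediate pH effects, but preserves any transporter changes made in the animal. Since acid-base status can influence phosphate transport, even a smooth dose response could partly reflect the accompanying acid. That is a risk, not a demonstrated effect, but choosing the largest response could select for it.

So what should the series show? I tentatively expect unchanged or modestly lower jejunal uptake at higher doses, with low confidence in the direction. I am confident that, as written, it can only establish the effect of replacing NaCl with NaH2PO4. I would run it with an added 1.2% phosphorus group fed a neutral mixture of mono- and disodium phosphate, alongside its own sodium-matched 0.1% control, and order the year's supply only if both formulations give a similar response.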